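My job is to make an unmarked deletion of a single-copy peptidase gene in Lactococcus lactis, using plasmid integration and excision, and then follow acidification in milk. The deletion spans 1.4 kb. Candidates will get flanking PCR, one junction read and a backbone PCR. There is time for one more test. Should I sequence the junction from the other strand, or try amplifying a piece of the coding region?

I'll sort these by what they can see. Two scheduled tests look at the edited site, and one looks for plasmid. None searches for the thing I'm supposed to be eliminating. However carefully I reexamine the spot where something used to be, I learn nothing about whether it exists in another.

The second read would therefore polish a result I'd already have. A clone carrying the peptidase gene elsewhere would read perfectly on both strands. If that copy were expressed, acidification could look more like the parent's than it should, and I might call the enzyme dispensable in milk.

Is that far-fetched? In Bacillus subtilis, some clones come through pMAD deletion with the target at a new locus, despite starting with one copy and ending with a clean junction and no vector. The observation is thin and unexplained. I can't assume Lactococcus does it, but the procedure is similar enough to justify a primer pair.

I'll take the second option, since it can detect the segment wherever it sits. Both primers must fall within the missing 1.4 kb, clear of the arms, retained coding ends and anything shared with other peptidase genes. I'll run the parent and a water blank alongside several independent candidates, and amplify an unrelated gene from each preparation so that an empty lane means something. Positives get restreaked, retested from fresh DNA and dropped if the band remains. The milk assays wait for a negative with working controls.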